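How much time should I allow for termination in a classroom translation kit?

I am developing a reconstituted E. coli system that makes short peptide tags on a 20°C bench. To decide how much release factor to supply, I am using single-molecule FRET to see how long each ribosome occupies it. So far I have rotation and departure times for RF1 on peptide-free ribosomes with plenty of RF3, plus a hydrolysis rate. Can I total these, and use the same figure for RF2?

Base the kit on the first RF1 binding to ribosomes with the tag still attached to tRNA. Every tag you make is followed by a slow activation step before the ribosome can rotate. Ribosomes that merely rebind RF1 no longer need it, so your total could understate occupancy about tenfold. Hydrolysis and peptide exit contribute only about half a second, and more RF3 won't close the gap.

Add RF1 and saturating RF3 to fresh complexes during a six-minute movie, using ten frames a second and dyes that last roughly five minutes. Time first arrival to rotation, then add about a second for departure. Provisionally allow 15 s for a 13-residue tag and 30 s for a very short one.

The amount of RF1 tied up is your target peptide production rate multiplied by that time, so supply comfortably more. Cross-check in a tube with excess termination complexes by dividing active RF1 by the initial release rate.

Measure RF2 separately, because its estimate of about 12 s is shaky. Test your actual tags and stop codon as well, since the evidence is narrow. If classrooms have a 30°C bath, the RF1 wait falls to about a second.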